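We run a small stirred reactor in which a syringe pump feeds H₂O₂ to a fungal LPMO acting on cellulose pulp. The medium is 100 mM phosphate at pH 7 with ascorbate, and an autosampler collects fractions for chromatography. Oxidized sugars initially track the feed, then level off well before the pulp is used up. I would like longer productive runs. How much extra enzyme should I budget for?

While peroxide delivery limits a reactor, product accumulation reports the pump rate and hides the enzyme's spare capacity. Your good start therefore cannot clear the medium. Phosphate can shorten an LPMO's working life and slow its copper reduction by about an order of magnitude, so test it before buying more protein.

1. Run phosphate and MOPS reactors with identical pH, temperature and feed. Monitor peroxide and compare total product per enzyme.
2. When production stalls and peroxide remains, pause the pump, confirm that ascorbate is left, and inject fresh enzyme. Renewed consumption signals inactivation.
3. Obtain initial rates separately in batch reactions with 50–100 µM peroxide and dilute enzyme.
4. Compare reduction directly by anaerobic stopped-flow fluorescence, or indirectly by varying ascorbate from 25 to 800 µM and, separately, pulp loading. A buffer difference growing at the low ends suggests limiting re-reduction. Otherwise, slower reduction may cost nothing, since each event supports many cleavages.

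That dependence is inferred for phosphate, and some LPMOs barely respond. If MOPS extends your runs, switch before recalculating the dose.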